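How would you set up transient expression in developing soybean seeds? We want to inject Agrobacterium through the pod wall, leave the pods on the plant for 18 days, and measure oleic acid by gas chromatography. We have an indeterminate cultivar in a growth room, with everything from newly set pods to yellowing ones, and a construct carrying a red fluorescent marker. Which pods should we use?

Best answer: Your measurement exists only if a punctured seed goes on growing for 18 days. In any design like that, the stage that offers the most time to influence development may also be the least able to bear the treatment. The smallest pods will look attractive because their oil is all still to come, but I suspect you could lose them before harvest. Yellowing pods have little synthesis left to change.

My reason is castor. Its seeds nearly all abort within 20 days if injected 20–30 days after pollination, possibly because the endosperm is still dividing. The age to use there is about 40 days, at peak oil synthesis. Even with a dilute suspension and a second hole to relieve pressure, 50–60% of fruits are lost.

Soybean stores its oil in cotyledons and keeps a different timetable, so don't copy the number. Inject pods at early, middle and late seed fill, keeping some uninjected at each stage to show natural pod drop. Follow them for all 18 days, since a first-week count can flatter young seeds. Then take the earliest stage that gives enough living, fluorescent seeds, and size the main experiment from that yield.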